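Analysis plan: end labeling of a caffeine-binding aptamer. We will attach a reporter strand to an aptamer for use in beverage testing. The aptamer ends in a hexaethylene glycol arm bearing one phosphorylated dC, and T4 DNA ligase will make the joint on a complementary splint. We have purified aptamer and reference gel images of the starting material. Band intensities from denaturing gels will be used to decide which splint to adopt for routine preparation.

The main variable will be the unpaired splint segment facing the arm, which must fit within the arm's reach or loop out. Our default will be two thymidines, because two bases span 18.6 Å and the arm typically spans 0.79 × 24.5 Å, or about 19 Å. An adenine run might seem a better helix mimic, but stacking can hold the junction out of reach when the run is too long.

We will compare one, two and three thymidines. Since the mechanism is inferred and our junction is untested, we will also compare six thymidines with six adenines, expecting thymidine to win by tens of times.

Reactions at 20°C will contain 3.3 µM aptamer, 4 µM ligase, 1.25 equivalents each of splint and reporter, and 33 µM ATP. Yield at each time point will be product divided by the sum of substrate, adenylate and product. We will adopt the splint with the highest six-hour yield, provided its mismatched control gives roughly 100-fold less. Persistent substrate will prompt spacer redesign, while accumulated adenylate will prompt lower ATP, a pairing check or longer incubation.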